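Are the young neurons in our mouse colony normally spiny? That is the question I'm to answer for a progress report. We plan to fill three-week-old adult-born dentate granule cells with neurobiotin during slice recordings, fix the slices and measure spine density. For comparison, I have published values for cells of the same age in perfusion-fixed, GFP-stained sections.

I should expect our cells to look sparse even if the colony is entirely normal. Filled cells of this kind come in at somewhat over half the perfused density, and that can happen with beautifully bright dendrites.

My first choice is to fill cells from reference mice alongside ours, with identical handling. Before using the published numbers, I also need our own preparation gap. I'll match age, dendritic layer and depth, count GFP-labeled cells with one anti-GFP stain in perfused sections and in slices, both unpatched and filled, and count the neurobiotin signal separately.

If our values are low, I can safely write, "Density in filled cells was below published perfusion-fixed values, as expected for this preparation." Writing "our mice form fewer spines" would go too far. So would "slicing caused spines to retract" or "the fill missed thin spines," since each turns a possible explanation into a finding.

I'll label every density by preparation and judge the colony only against reference cells filled the same way.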